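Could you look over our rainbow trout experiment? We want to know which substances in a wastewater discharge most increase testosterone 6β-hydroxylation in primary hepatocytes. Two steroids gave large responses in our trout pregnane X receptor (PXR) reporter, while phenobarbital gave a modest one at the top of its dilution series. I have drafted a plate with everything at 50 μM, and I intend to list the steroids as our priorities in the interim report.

Hold off on that priority list and replace the single dose with full curves. In zebrafish hepatocytes, reporter data are a fair guide to active concentrations but can mislead about the size of induction. Millimolar phenobarbital can yield around twice the activity of the stronger reporter agonist androstanol, although the fish has no constitutive androstane receptor. That picture rests on little evidence and may not hold in trout, so test it directly.

1. Center each dilution series on the range that activates your trout reporter. Extend phenobarbital to about 3 mM, since 50 μM could make it look inactive.

2. Begin with 48 hours of exposure, confirm that timing at your culture temperature, and include solvent and viability controls.

3. Fit a Hill curve for each substance, and compare half-maximal concentrations and plateaus separately between assays. Rank induction capacity by the hepatocyte plateaus, and judge relevance against concentrations in the discharge.

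4. If a steroid falls short, repeat it with regular replenishment. Hepatocytes may be consuming it, and a larger response would support that idea.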